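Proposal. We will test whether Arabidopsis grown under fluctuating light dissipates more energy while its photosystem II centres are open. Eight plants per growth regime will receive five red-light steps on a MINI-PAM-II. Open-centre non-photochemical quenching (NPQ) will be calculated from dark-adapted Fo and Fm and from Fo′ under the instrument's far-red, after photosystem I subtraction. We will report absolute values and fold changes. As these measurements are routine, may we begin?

Review. The endpoint depends on two close readings, only one of which is taken while an extra component is powered. Should that component alter the probe used to make the measurement, the difference will contain an instrumental term that can rival the biological one.

In this fluorometer, the far-red source can raise the measuring-light intensity, so Fo′ is overstated relative to Fo. For scale, if Fo′ appears 5% below Fo, a hypothetical 2% boost could make an NPQ near 0.9 look like 0.6. Using one instrument for both groups will not rescue the fold change, because the group with weaker quenching loses a larger proportion. You could understate both values while exaggerating the effect of the growth regime.

Please make two additions before starting. First, determine the far-red on/off signal ratio with an inert fluorescent standard at the proposed settings, alongside a non-fluorescent blank for offsets. Divide every reading under far-red by that ratio before the photosystem I subtraction.

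Second, end each reopening with a saturating pulse, recording F′ just before it and Fm′ during it. Regress Fm/F′ − 1 on Fm/Fm′ − 1 separately for each leaf, and report the slope beside the direct open-to-closed NPQ ratio, which it should match.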